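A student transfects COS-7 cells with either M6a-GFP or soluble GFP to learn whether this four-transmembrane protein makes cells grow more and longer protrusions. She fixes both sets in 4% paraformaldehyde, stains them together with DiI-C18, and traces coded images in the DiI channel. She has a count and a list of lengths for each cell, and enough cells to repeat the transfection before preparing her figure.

**Does identical staining make her comparison fair?**

No. M6a induces very thin tubules that DiI can fill poorly. Missed tubules and tips lower counts and lengths mainly in the M6a group, shrinking the apparent effect. The evidence is qualitative, so she should estimate her shortfall by tracing the same M6a cells independently in both channels.

**What should she trace instead?**

She should trace M6a's own GFP and give controls a GFP-tagged surface membrane protein that induces no tubules. Soluble GFP is a poor match because tubules hold little cytoplasm. Alternatively, she can pair red-tagged constructs with NBD-C6-sphingomyelin, which reaches tips better, provided stain counts and lengths match the tag's within repeat-tracing error.

**Can she keep using fixed cells?**

She must first compare tag-channel counts and lengths live and after fixation in both groups, and measure live if either falls. Fixation can shorten protrusions or remove about half, although M6a losses are unmeasured. Comparing two channels in fixed cells cannot reveal this, because both lose the same protrusions.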